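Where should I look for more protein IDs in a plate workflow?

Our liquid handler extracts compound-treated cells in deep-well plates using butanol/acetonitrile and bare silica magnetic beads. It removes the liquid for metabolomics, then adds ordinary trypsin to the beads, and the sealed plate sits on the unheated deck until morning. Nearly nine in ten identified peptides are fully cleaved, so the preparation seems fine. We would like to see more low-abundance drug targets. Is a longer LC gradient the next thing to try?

Cleavage statistics describe only the peptides you recovered, so protein stuck on the beads never counts against them. The cleanest-looking digest can identify the fewest proteins.

Change the digestion before the gradient. Put the sealed plate on a heated shaker at 60 °C for an hour with heat-stable rapid trypsin (1:25 enzyme:protein) and its matching buffer. Don't assume your ordinary enzyme survives that heat. A gain of around a quarter is plausible, though the evidence is limited. Check with four equally loaded wells per protocol, on separate plates, and judge by identifications, coverage and reproducibility.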